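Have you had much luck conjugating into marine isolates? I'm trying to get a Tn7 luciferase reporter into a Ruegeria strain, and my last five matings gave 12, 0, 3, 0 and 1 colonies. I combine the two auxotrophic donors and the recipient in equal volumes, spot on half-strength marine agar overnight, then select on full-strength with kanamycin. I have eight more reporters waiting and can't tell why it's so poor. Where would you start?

I'd start with the donors' supplement, since you don't mention adding it to the mating agar. DAP auxotrophs need about 0.3 mM DAP there or they lyse as they grow (ST18 needs 50 µg/mL ALA instead). Leave it out of the selection plates.

If that is covered, salt is my next suspect, because even half-strength marine agar may hamper E. coli. Compare it with tryptone and yeast extract agar containing about 10 g/L sea salts, checking that your Ruegeria tolerates this.

Equal volumes can also hide very unequal cell numbers. Wash exponential-phase donors free of antibiotics, then try donor:donor:recipient ratios of 1:1:1 and 4:4:1 by OD. Also try adding a strain carrying the RP4 conjugal helper pEVS104, which may help even if your donors already carry RP4. It confers kanamycin resistance, so use an auxotrophic host. Spot concentrated cells overnight at 30°C, recover for two hours in marine broth, and plate everything.

Test these conditions with one reporter, alongside a mobilisable, kanamycin-resistant pBBR1 plasmid. If only pBBR1 transfers well, suspect co-delivery or transposition and try another transposase plasmid or a single-plasmid Tn7 system. You could also pre-express tnsABCD in the recipient from a curable plasmid, which helps in the related Rhodobacter and may carry over. If both transfer poorly, suspect conjugation or restriction and try electroporation.

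Meanwhile, check your existing colonies by PCR across the glmS junction, because marine salts weaken kanamycin and can let background through. You only need two or three confirmed clones per reporter, so if these are real, scaling up fivefold may get you through the other eight.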